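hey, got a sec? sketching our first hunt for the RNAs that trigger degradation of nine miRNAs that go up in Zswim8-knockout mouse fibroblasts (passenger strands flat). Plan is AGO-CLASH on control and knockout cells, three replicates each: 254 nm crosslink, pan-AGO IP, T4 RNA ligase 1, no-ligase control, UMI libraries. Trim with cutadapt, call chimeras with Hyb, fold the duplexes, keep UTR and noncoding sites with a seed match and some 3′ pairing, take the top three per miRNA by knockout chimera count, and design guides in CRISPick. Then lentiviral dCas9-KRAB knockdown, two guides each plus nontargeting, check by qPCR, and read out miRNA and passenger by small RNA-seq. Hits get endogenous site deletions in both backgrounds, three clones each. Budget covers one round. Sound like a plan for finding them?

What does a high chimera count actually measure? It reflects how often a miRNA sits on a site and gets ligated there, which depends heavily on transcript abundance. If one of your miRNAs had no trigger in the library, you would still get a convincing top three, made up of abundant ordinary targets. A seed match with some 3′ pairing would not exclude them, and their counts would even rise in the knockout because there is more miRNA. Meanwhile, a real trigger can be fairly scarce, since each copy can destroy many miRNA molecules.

What makes a bound site a trigger, then? Usually it is extensive pairing to the miRNA's 3′ region, which changes AGO's conformation so that ZSWIM8 can act. That pairing is what the ranking should measure.

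Your controls would not flag a poor shortlist. Ordinary targets are really bound, so they pass the no-ligase comparison, survive UMI collapsing and recur in all three replicates. Both guides could work and qPCR could confirm knockdown while the miRNA stays flat. Site deletions test only hits, so you could finish with 27 clean negatives and the triggers still sitting untested in your data.

I would change the shortlist before ordering guides. Treat chimeras as evidence of binding, and keep sites with a perfect seed match, at least six consecutive pairs within the miRNA's last 13 nucleotides, and positive phyloP scores in both paired segments. Rank by RNAhybrid energy for the 3′ region alone, most negative first, and take three per miRNA. Evidence on how poorly counts predict triggers is mixed across labs and systems, so first check that known triggers in your libraries, such as Cyrano for miR-7, land near the top. Then run the knockdowns and deletions as planned.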